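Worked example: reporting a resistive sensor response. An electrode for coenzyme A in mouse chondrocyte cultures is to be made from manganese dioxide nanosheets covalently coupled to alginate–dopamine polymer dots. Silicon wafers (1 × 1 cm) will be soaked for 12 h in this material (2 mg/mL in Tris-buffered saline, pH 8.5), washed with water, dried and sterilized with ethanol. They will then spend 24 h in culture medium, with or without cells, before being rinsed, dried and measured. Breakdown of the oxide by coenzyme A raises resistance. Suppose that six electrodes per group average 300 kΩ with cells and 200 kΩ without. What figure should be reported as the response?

Let's first settle which baseline we need. Both groups go through coating, ethanol, 24 hours in medium, rinsing and drying, so the 200 kΩ electrodes show what that whole history does without cells.

Could ethanol or soaking strip the film? Some loss is possible, but alginate and manganese dioxide are insoluble in ethanol, and catechol groups help the coating adhere. More importantly, any such damage occurs in both groups. To explain the gap, it would have to add 100 kΩ only where cells are present, which the shared handling gives us no reason to expect.

We should also name the quantity carefully. Cells can release other reductants or leave material on the film, so this comparison measures their overall effect without identifying coenzyme A as its cause. That limits the label but leaves the calculation intact.

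We take (300 − 200)/200 and report a 50% increase in resistance relative to cell-free, medium-exposed electrodes, equivalent to 100 kΩ or a ratio of 1.5. We give it as the cell-associated response at 24 hours, with six electrodes per group and uncertainty from both groups, and do not convert it to a coenzyme A concentration.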